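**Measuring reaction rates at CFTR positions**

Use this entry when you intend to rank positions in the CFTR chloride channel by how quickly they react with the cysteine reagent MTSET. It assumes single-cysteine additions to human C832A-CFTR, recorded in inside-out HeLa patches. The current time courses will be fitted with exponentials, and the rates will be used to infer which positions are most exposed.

1. **Record the parent first.** MTSET boosts C832A-CFTR current by a factor of two to three in this preparation without an added cysteine, so a good fit may say nothing about your position. Reports from different labs conflict, which makes your own measurement essential.
2. **Compare 50 µM MTSET with vehicle.** Hold ATP at 1 mM, wash afterwards and subtract leak. This separates lasting reagent effects from drift.
3. **Match the mutants' treatment to the parent's.** Use the same dose, timing and phosphorylation state, since each can alter the response.
4. **Compare before fitting.** A trace resembling the parent's cannot supply a rate for the engineered site.

A new student might ask, "What is it actually reacting with, and don't we need to know that first?"

It probably modifies the channel's remaining native cysteines, but something else in the patch has not been excluded. You don't need to know, because parent patches contain both possibilities. Run the comparison, and rank only mutants whose responses are clearly distinguishable from the parent's.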